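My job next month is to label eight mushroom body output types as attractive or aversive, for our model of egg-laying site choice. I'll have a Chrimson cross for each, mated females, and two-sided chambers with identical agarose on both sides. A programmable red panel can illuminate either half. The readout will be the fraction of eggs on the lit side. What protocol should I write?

The model wants one sign per cell type, but I'll be getting that sign from an input whose size I choose. Am I entitled to assume that size only changes the magnitude?

Not in a nervous system. Driving a component harder can erase its behavioral effect or turn it around, and the stimulus may also move the baseline on its own.

For mushroom body outputs, activation effects on light preference can change sign with intensity, and even controls can go from avoiding light to approaching it. No one knows the mechanism or how common this is, and I can only suspect that it extends to egg laying. But with the panel at maximum, I could hand over a misleading sign, or a "neutral" for a cell that acts at low doses.

So a bright-light null won't count as an answer. Each driver gets its own series at 1, 5, 20 and 100 percent, with genetic controls at all four. I'll hold pulse frequency, duty cycle and duration constant, and log irradiance at the agarose. I'll subtract the matching control mean at each dose, calculate intervals corrected for multiple comparisons, and test the genotype-by-dose interaction. After checking that the females walk normally, I'll repeat effective doses with new ones. The modelers will get every dose, including any at which the sign flips.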